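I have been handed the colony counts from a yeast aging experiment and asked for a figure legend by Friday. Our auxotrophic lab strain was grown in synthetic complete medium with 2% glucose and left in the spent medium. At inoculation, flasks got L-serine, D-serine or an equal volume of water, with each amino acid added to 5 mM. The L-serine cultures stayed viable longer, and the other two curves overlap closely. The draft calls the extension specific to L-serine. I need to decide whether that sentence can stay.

What could make this comparison misleading? D-serine can prolong survival in its own right, even though it cannot stand in for L-serine nutritionally. In this kind of culture that happens at about 10 to 30 mM, where treating D as the baseline would hide part of the L benefit.

These flasks got 5 mM. At that dose I expect D to track the water control, and it does. The ordinary reading holds, and D-serine is a sound negative control here.

I will normalize each flask's counts to its first stationary-phase sample, calculate a mean lifespan for each flask, and summarize the groups with confidence intervals. The effect to report is L minus water. D goes on the same plot, with its difference from water and the L minus D difference in the legend.

The sentence can stay, with the concentration included: "At 5 mM, L-serine extended chronological lifespan, whereas D-serine had no detectable effect." That claim needs no further cultures, so I can make the figure today.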